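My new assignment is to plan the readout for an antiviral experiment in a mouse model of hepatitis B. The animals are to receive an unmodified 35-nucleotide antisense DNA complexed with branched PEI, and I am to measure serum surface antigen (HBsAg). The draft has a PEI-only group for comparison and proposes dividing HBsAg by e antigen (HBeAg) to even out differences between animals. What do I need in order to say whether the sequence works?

A quick comparison with the PEI group would credit our sequence with whatever the complex does. PEI carrying short non-targeting DNA lowers HBsAg in mice. HBeAg falls in mice too, so dividing by it would distort the answer further.

The size I have in mind, about half with 30–40 nucleotides, belongs to HepAD38 cells. There, PEI alone, DNA alone and PEI with a plasmid all leave HBsAg untouched, which tells me that my control needs both ingredients together. In those cells I would simply use X-tremeGENE 9 or One-step DNA Transfecter, but I cannot assume that a culture remedy transfers to animals.

So I need a group given PEI with an unmodified, non-targeting single strand of 35 nucleotides, at our dose and carrier ratio. I will compare it with the PEI-only group at 48 hours, and a drop will reveal a sequence-independent component. That group is also the first baseline I will try for the antisense DNA.

I am adding it to the draft and reporting the two antigens separately.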